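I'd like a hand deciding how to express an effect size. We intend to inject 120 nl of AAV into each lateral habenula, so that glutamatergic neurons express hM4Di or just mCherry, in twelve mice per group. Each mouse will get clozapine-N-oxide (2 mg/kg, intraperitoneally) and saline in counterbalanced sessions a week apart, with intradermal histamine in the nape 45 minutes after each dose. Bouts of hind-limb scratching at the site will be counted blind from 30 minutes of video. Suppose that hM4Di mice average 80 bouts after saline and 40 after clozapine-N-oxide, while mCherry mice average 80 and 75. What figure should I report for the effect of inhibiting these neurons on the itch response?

hM4Di is a Gi-coupled receptor that reduces firing and transmitter release when you give clozapine-N-oxide. Some of that drug converts to clozapine, which could reduce scratching without the receptor. Your mCherry mice receive the same dose, so they measure that contribution, and it is small: 5 bouts, or about 6%, against 40 bouts, or 50%, in the hM4Di mice.

The effect of inhibition is the difference between those changes: (80 − 40) − (80 − 75) = **35 fewer bouts per 30 minutes**, which is about **44% of the saline baseline**. If you prefer a proportional measure, the ratio of ratios is (40/80)/(75/80) = 0.53, a 47% reduction relative to the response expected with the drug alone.

I would make 35 bouts the main figure and show all four means. Calculate each mouse's drug-minus-saline difference, then compare those differences between the two groups of twelve to obtain a 95% confidence interval. This corresponds to the virus-by-treatment interaction in a repeated-measures analysis.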